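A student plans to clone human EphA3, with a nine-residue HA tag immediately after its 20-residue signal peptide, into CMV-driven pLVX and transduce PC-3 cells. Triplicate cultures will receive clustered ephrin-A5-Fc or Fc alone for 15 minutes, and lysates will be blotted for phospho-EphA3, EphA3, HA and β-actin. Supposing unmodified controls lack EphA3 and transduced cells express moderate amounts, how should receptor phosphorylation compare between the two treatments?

For the ligand to work, the receptor has to enter the ER, lose its signal peptide, fold and reach the surface, so the tag position is worth considering. An insertion there could disturb cleavage, but recognition depends mainly on residues within the signal peptide, which are all retained. HA begins with tyrosine, avoiding the troublesome proline immediately after the cleavage site, and leaves a short, hydrophilic extension ahead of the ligand-binding domain. This is a standard way to tag a type I receptor. Most of the protein would have to be trapped inside to abolish the response, and nothing here suggests that.

Once at the surface, EphA3 could become phosphorylated without added ligand, through crowding or contact with ephrins on neighbouring cells. That can narrow the difference at very high expression, but at your moderate levels I would expect only some basal signal. Ephrin-A5 binds EphA3 tightly, and clustering it brings the kinases together in a way that Fc alone cannot.

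Activated receptor is then internalised and eventually degraded. Fifteen minutes is within the usual window of strong phosphorylation, however, and receptor in endosomes is still recovered in a whole-cell detergent lysate. With ordinary cold lysis and phosphatase inhibitors, the phosphate should survive to the blot.

At detection, bear in mind that PC-3 cells express EphA2, which also responds to ephrin-A5, and that antibodies to conserved Eph phosphotyrosines can cross-react. This could add to the band without reversing the comparison. Stimulated unmodified cells will show any contribution, and an HA immunoprecipitation would separate it if needed.

You should see clearly more phospho-EphA3 with clustered ephrin-A5-Fc than with Fc alone, at roughly 110–135 kDa, over a weak basal signal. Total EphA3, HA and β-actin should be similar between treatments, so the ratio of phosphorylated to total receptor should rise. The plan is sound as it stands.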